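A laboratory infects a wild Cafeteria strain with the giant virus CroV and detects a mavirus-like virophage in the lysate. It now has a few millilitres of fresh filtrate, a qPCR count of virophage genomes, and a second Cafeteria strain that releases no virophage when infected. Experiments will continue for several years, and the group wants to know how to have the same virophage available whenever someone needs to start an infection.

**1. What should the laboratory store, and why?**

It should freeze cloned cells carrying the integrated virophage. Free particles reportedly lose infectivity when frozen, and the wild strain may release a different mixture at each induction.

**2. How are those cells made?**

Hold the filtrate at 4 °C, use it within two weeks, and filter twice at 0.22 µm, since one pass leaves CroV behind. Inoculate the second strain at several doses without CroV. For a week, transfer 1 ml into 20 ml of fresh medium every second day.

Assay washed cells by qPCR for polymerase B, because integrase also occurs in inactive remnants. Copies per genome equal 2^(−ΔΔCt), given a host reference gene and a one-copy calibrator. Otherwise, use standard curves. Choose cultures at 0.1–0.3 copies, where independent integration makes about 10–26% of cells carriers, mostly with single copies.

Seed several plates at 0.3 cells per 200 µl well, grow for a week, and screen by qPCR. Cryopreserve positives and unmodified host by a tested protocol. Keep CroV at 4 °C, renewing it every few months.

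**3. How is inoculum recovered and verified?**

Expand a thawed clone and infect about 7 × 10⁵ cells/ml with CroV at a multiplicity of infection (MOI) of 0.01–0.1. Once at least 90% have died, filter twice and count DNase-resistant genomes, which can overstate infectious particles five- to tenfold. Yield is usually low, so amplify once in unmodified host, with CroV at MOI 0.1 and virophage at 0.01 or less, since more inhibits CroV. Harvest likewise, refrigerate, and use within two weeks.

Rehearse this with replicate inductions and CroV-infected unmodified host as a negative control. Confirm that multiplication requires CroV, and sequence to identify the captured variant. Freezing damage is poorly documented and recovery after years is unestablished, so test a thawed filtrate aliquot and recheck vials periodically.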